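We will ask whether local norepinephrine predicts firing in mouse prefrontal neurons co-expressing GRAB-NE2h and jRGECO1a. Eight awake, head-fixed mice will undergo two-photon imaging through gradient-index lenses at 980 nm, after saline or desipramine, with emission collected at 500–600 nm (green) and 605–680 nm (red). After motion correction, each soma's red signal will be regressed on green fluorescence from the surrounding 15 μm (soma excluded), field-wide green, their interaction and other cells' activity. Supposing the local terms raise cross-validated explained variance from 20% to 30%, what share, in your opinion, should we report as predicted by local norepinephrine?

The arithmetic tempts me to say ten percentage points, or a third of the explained variance, but first I need to know what the local green signal contains. The green window runs to 600 nm, and jRGECO1a emission peaks at around 590–600 nm. As a rough estimate, a third of its light could fall in that channel, and 980 nm excites both sensors.

Would excluding the soma protect me? The surrounding 15 μm still contains that neuron's dendrites, nearby neuropil and somatic light spread by scattering and the lens's aberrations. I would therefore be partly predicting the cell's calcium signal from itself. Field-wide green and other cells' activity absorb shared fluctuations, but leave this cell-specific leak to the local terms. Cross-validation rewards it, because it is equally present in held-out frames.

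Could it be large enough? The local terms need only explain an eighth of the remaining variance, a partial correlation of about 0.35. Local GRAB fluctuations are probably a few percent, while calcium transients can reach tens of percent or more, so leakage could plausibly supply the entire gain. A desipramine effect wouldn't settle this, since the drug can change firing too.

I would report that local green-channel terms add ten percentage points, but assign no share to norepinephrine yet, because these measurements cannot separate it from bleed-through. I would narrow the green filter to about 500–540 nm, measure residual leakage in jRGECO1a-only tissue under identical settings, and unmix before refitting. I would then run the same analysis with a ligand-insensitive GRAB control, and treat only the gain above that control as predicted by local norepinephrine.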